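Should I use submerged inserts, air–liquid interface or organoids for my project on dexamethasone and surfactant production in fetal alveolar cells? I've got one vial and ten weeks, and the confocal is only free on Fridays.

I'd use submerged inserts. They're simple, suit a fetal model and can be fixed any day for Friday imaging.

1. Spend weeks 1 to 3 expanding the cells in CHIR/FGF-based small-molecule medium, freezing backups early.
2. Pilot in weeks 4 and 5, checking when HTII-280 counts level off, usually by day 14. ProSP-C overcounts immature type II cells.
3. Run three staggered experiments in weeks 6 to 9, comparing vehicle with 10 and 100 nM dexamethasone for 72 hours, ending near day 14. Measure SFTPB and SFTPC by qPCR, and mature SP-B by western blot.
4. Keep week 10 for repeats.

Check your medium, since many already contain dexamethasone or hydrocortisone, and withdraw these several days before treatment. Choose air–liquid interface if surfactant behaviour at an air surface matters, but allow 7 to 14 days submerged to build type II numbers, then a week at air to mature them. Organoids are better if type II identity fades on inserts, but they trap secretions inside.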